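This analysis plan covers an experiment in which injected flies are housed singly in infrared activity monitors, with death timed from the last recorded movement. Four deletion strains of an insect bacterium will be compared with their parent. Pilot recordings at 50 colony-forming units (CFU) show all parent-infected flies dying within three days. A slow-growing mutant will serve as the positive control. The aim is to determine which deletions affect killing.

Dose selection will precede any comparison. The pilot dose is fully lethal and may let a mildly impaired strain kill on the parent's schedule. Precise timing cannot be relied on to recover that hidden defect, and the positive control establishes sensitivity only to defects as large as its own.

We will lower the parent inoculum in roughly threefold steps to find a dose causing 90–95% mortality in the monitor tubes. All strains will be run at that dose and threefold above it, with more than 50 flies per group, and the experiment will be repeated with independent cultures. Each inoculum will be plated, because a slight shortfall can resemble attenuation. Recording will continue well past day three, until deaths level off.

At each dose, a log-rank test will compare each mutant with the parent from the same run. We will report death times and final survival. Attenuation at both doses will suggest a larger contribution, and attenuation confined to the lower dose will suggest a smaller one. No gene will be classed as dispensable from fully lethal doses alone.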